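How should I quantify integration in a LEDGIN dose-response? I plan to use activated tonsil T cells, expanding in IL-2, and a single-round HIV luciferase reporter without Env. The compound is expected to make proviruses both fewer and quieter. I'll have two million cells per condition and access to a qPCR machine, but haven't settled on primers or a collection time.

Best answer. The usual fear is that further rounds of infection will muddle the count, but your reporter can't spread.

Think instead about the cell divisions between infection and collection. If a tag is kept better in one growing population than another, its final abundance misreports the starting position. Soil microbiologists meet this pattern when a wild Rhizobium strain loses its marker plasmid and is scored as having lost a competition.

Your tag stays in the chromosome, but cells expressing it appear to be outgrown. Quiet proviruses persist, so untreated cultures lose more copies per cell than treated ones. You would underestimate the drug, perhaps deciding that it only silences.

So don't wait a week for unintegrated DNA to vanish, as that can flatten or reverse the curve. Collect around day 3 and use nested Alu-LTR qPCR, which ignores unintegrated forms, normalized to a single-copy gene. Plot each dose relative to vehicle. Repeat on the same cultures around day 7, and if the fraction retained increases with dose, take that as a sign of selection and base potency on day 3.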